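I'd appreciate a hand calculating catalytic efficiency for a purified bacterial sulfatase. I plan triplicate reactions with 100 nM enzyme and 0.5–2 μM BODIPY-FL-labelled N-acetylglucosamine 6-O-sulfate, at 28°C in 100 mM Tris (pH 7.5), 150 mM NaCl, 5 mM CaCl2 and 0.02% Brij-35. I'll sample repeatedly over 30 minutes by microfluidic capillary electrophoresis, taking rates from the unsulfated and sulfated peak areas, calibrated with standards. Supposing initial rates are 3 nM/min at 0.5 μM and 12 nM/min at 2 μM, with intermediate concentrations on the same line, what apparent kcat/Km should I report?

We have a fourfold rise in rate for a fourfold rise in substrate, so the line passes through the origin and we are well below Km. There, v = (kcat/Km)[E][S]. Our slope is 3 nM/min divided by 500 nM, or 0.006 per minute, and 12 divided by 2,000 gives the same value.

Could spontaneous sulfate loss account for that? It would also be first order in substrate, so linearity cannot exclude it. However, it would need to approach 0.6% per minute, a half-life of about two hours. An ordinary sugar 6-O-sulfate ester is stable for vastly longer at pH 7.5 and 28°C, and neither 5 mM calcium nor the fluorescent label should change that. A no-enzyme sample should be essentially flat.

We should also check the amounts. Enzyme is a fifth of our lowest substrate concentration, but with Km well above 2 μM, little substrate is tied up in the complex. Over 30 minutes we consume about 16% of the substrate, so a straight line through the whole time course would underestimate the rate by roughly 8%. Using the early points or a first-order fit removes that small bias.

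Dividing 0.006 per minute by 1.0 × 10⁻⁷ M enzyme gives 6 × 10⁴ M⁻¹ min⁻¹, so we report an apparent kcat/Km of 1.0 × 10³ M⁻¹ s⁻¹. That applies to the BODIPY-labelled substrate under these conditions and is based on total enzyme concentration. These data do not give us kcat and Km separately.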